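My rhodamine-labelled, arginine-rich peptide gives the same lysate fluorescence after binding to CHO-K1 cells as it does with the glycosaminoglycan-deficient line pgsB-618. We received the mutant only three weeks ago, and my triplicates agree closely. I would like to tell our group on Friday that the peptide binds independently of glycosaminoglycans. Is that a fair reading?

Call it inconclusive for now. Cells making heparan sulfate can overrun even a newly received mutant stock within weeks, and lysates conceal them. If nine cells in ten bind like the parent, only a tenth of the true difference survives.

Repeat the assay, staining both lines that day with the anti-heparan sulfate antibody 10E4 for flow cytometry. If the mutant contains positive cells, subclone at 0.5–1 cell per well and compare negative and positive clones. Equal binding above background supports heparan sulfate independence only once those phenotypes are confirmed.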